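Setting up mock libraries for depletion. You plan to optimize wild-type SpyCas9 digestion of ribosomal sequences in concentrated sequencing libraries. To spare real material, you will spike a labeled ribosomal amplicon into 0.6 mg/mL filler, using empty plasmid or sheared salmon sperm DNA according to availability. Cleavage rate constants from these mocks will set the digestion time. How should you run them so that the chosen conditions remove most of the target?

**What can go wrong.** The filler can determine how much target survives. At this concentration, both DNAs slow the fast phase a few-fold, yet with salmon DNA cleavage can level off with roughly four fifths of the target intact. Your preparation, guides and buffer may give a different plateau. Depletion depends on that plateau, and neither a rate constant nor a curve scaled to its endpoint shows it.

**What to do.**

1. Before optimizing, prepare reactions with no filler, 0.6 mg/mL plasmid and 0.6 mg/mL of your salmon DNA stock. Hold enzyme, guides, target and buffer constant. If you can spare some real library, spike and test it at the same mass too, since it need not behave like either filler.
2. Quench samples at about 1 minute, 10 minutes and 2 hours. For each, divide cleaved signal by the sum of cleaved and uncleaved signal.
3. If the fillers disagree or a curve stays flat, see whether less filler helps before lengthening the digestion. Make a separate series for each DNA at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL.
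4. At doses giving measurable product, collect fuller time courses out to 2 hours. Fit F(t) = A1(1 − exp(−k1t)) + A2(1 − exp(−k2t)), where F is the fraction of total target cleaved. Drop the second term if it is poorly defined, and do not force the amplitudes to sum to one.
5. Record filler, dose, amplitudes and rates together. The fraction left at the plateau is 1 − A1 − A2.

**What to use.** Alternate between fillers only if they match in both rate and plateau. Otherwise, build every mock with one filler at its own tested dose, preferably the combination closest to your real library, and choose digestion conditions by how little target remains.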